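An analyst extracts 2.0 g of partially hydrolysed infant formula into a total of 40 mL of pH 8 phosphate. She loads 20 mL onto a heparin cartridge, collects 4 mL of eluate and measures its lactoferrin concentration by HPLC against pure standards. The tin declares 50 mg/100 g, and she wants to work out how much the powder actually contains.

Let the content be T mg/100 g, so that m grams hold 10mT µg. Extraction releases a fraction e, a share 1/D is loaded, and the cartridge returns a fraction b in V mL. The concentration in µg/mL is therefore C = 10mTeb / (DV).

The usual calculation, CVD / (10m), here 0.4C, thus gives Teb. It equals T only without losses, which directly injected standards never experience.

Adding a spike S raises the result to (T + S)eb, provided it behaves like the resident protein, which denatured lactoferrin may not. Hence eb = (spiked − unspiked) / S.

She should measure this for each product, starting with two warm extractions. Plain phosphate often brings eb near one, but laboratories differ sharply on her formula type, and nobody has tested why.

If eb is below 0.9, both release and capture need attention. She should use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, considering two or three extractions below 100 mg/100 g. On one laboratory's evidence, this urea preserves binding, the additives reinforce one another, and eb shrinks towards pH 8. She should therefore remeasure eb afterwards.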